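A flat trace is easily mistaken for a dead enzyme. Proteins that burst bacteria are tested by watching a cloudy suspension clear, and some weakened variants do little for an hour before clearing it rapidly. A run timed for the normal enzyme misses this. Until enough time passes, any slow process resembles one that never happens.

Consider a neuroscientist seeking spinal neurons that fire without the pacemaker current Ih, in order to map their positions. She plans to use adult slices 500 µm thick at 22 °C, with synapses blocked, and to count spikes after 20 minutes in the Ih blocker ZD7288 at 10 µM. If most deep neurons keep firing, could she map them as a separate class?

Her classification rests on a single early look, which cannot separate the unresponsive from the merely late. Persistent spikes are her cloudy suspension. In such thick, cool slices, ZD7288 can need 70–90 minutes to block Ih almost completely, probably partly because it penetrates slowly. Her new class could therefore consist of cells whose current is still working.

She should apply the drug for 90 minutes and count spikes in the last five, with equally long drug-free recordings to reveal natural decline. That timing has limited support, so ideally she should first measure Ih directly in a few neurons at matching depth, temperature and flow, and choose the exposure at which block levels off near completion.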